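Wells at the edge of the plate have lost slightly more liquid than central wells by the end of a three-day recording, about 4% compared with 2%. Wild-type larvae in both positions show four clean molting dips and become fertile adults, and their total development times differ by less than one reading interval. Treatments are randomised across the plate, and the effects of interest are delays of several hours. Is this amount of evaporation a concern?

No, that amount of evaporation is not a concern for this experiment, and I would carry on as you are.

Losing 4% of the volume rather than 2% leaves the salts, food and luciferin only about 2% more concentrated at the edge than in the centre. That is the difference at the very end of the run, so it is smaller still while the larvae are developing. A slow change of that size might nudge the brightness, but molt timing comes from sharp falls and rises in each worm's own trace, which gradual drift barely affects.

Your controls are the best evidence. Wild-type larvae in both positions molt four times, become fertile and finish within one reading interval of each other, so any position effect is tiny beside delays of several hours. Because treatments are randomised, whatever remains adds a little noise without systematically favouring one group.

For the next runs, I would keep things simple:

- Use the whole plate, including the edge wells. Filling the outer ring with buffer would cost you 36 wells of a 96-well plate, or 76 of a 384-well plate, for no useful gain.
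- Keep the same seal, fill volume and temperature, and press the seal down firmly around the rim and corners. A tighter type of seal could restrict oxygen, so there is no reason to change one that works.
- Continue randomising, with wild-type controls in both edge and central positions, and analyse the data without an evaporation correction.

It would only be worth revisiting if you moved to much longer recordings, warmer temperatures or smaller volumes, or began looking for effects close to a single reading interval. In that case, repeat the same comparison of edge and centre once under the new conditions.

In your methods, one sentence will cover it, stating that volume loss was about 2 to 4%, that wild-type development time differed by less than one reading interval between positions, and that treatments were randomised.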